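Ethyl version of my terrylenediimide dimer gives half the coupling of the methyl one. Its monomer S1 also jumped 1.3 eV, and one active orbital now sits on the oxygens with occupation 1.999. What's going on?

Your ethyl calculation has almost certainly converged to the wrong active space. An orbital on the oxygens with occupation 1.999 is a carbonyl lone pair contributing essentially no correlation, and it has displaced a π orbital that you need. Changing methyl to ethyl should move S1 by a few hundredths of an eV at most, so a 1.3 eV jump means you are describing a different state, or the right one very badly. Discard the halved coupling.

Compare the ethyl monomer's active orbitals with the methyl set and find the missing π orbital, quite possibly the HOMO, among the inactive ones. Swap it with the lone pair and reconverge, using the same number of roots and state-averaging weights as for methyl. Choose by shape, because the extra electrons change the orbital numbering, and copied indices are a common cause of this problem. Check the inactive count too: each methyl-to-ethyl replacement adds four doubly occupied orbitals.

If the lone pair comes back, project the converged methyl orbitals onto the ethyl structure, if your program allows it, or build a π-only guess with AVAS. You can also restrict the offending rotation for the first iterations, then release it. If it still returns, the space probably includes a π orbital too weakly correlated to stay put. Choose a smaller, balanced frontier space and rerun both compounds with it, or fall back on CASCI with consistently chosen orbitals.

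Before rebuilding the dimer, check that S1 is within about 0.05 eV of the methyl value, with a similar oscillator strength, mainly HOMO-to-LUMO character and matching natural occupations. Inspect the triplet and any ionic fragment states as well, since each separate optimisation can go wrong independently.

With the same core geometry, the couplings will probably then be close. If not, look for ethyl hydrogens over the neighbour's π core, which can change the coupling in perylenediimides and might here too. If the dimers come from different crystals, a real difference may remain, which you can test by putting methyl groups on the ethyl packing.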